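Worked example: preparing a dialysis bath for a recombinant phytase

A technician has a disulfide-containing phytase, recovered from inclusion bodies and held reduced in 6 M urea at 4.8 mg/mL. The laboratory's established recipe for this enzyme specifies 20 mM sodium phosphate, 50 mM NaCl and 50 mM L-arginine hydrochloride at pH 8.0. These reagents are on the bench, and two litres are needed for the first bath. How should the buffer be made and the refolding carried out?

Dissolve all the components together and adjust to pH 8.0 in the ordinary way.

The order of addition matters when a recipe uses arginine free base. Added at 20–50 mM to weak phosphate at pH 8, the base carries the solution to around 10–10.5. That shift can help some proteins avoid aggregation, so titrating it away may reduce recovery. This recipe specifies the hydrochloride, which causes no such rise. The written pH is the working pH, and there is no extra alkalinity to preserve.

1. Dissolve 40 mmol of sodium phosphate, 5.84 g of NaCl and 21.07 g of arginine hydrochloride in about 1.8 L of water. Cool to the dialysis temperature, adjust to pH 8.0 and make up to 2 L.
2. Place the protein on ice with gentle stirring. Double its volume slowly three times, using buffer with freshly dissolved urea at 2 M, 1 M and 1 M. The sample passes through 4, 2.5 and 1.75 M urea.
3. Add half the resulting volume of urea-free buffer containing 0.2 M arginine hydrochloride, also at pH 8.0. The overall dilution is twelvefold, leaving 0.4 mg/mL protein, below the working ceiling of 0.5 mg/mL.
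4. Dialyse in the cold for about 16 hours, followed by 6–12 hours against a new bath.
5. Assess turbidity at 340 nm, then centrifuge and determine soluble protein and specific activity. A non-reducing gel will reveal disulfide-linked oligomers. Report recovery as total activity, because some soluble material may be wrongly folded.
6. Transfer a small sample of the folded enzyme into its storage buffer, and exchange the rest if that sample remains clear and active.

Many proteins refold satisfactorily with arginine near pH 8. Nothing in this case calls for an alkaline comparison or a departure from the established recipe.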